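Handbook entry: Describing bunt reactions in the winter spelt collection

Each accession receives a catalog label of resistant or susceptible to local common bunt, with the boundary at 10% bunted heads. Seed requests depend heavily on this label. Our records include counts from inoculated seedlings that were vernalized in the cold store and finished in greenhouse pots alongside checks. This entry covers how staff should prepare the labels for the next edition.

Assign a susceptible label only from field results. Extended constant cold followed by indoor growth can send field-resistant wheat above 10% without disturbing the checks. The evidence is limited even in bread wheat, so check its relevance to spelt as follows.

1. Record greenhouse failures as unconfirmed, so that useful accessions remain in circulation.
2. Coat accessions and checks with the same spore batch at about 0.75 g per 100 g of seed, so that inoculum cannot explain disagreements.
3. Plant outdoors in two autumns, in soil at 5–10 °C to favor infection. Use at least two randomized blocks of roughly 140 plants per plot to limit chance variation.
4. Compute 100 × bunted heads / total heads, including partly bunted heads. Distrust passes if the susceptible check is under 50%, because plants may have escaped infection.
5. Label accessions susceptible when repeatedly above 10% and resistant when consistently at or below it. Resow unclear cases outside.
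6. Compare settings accession by accession, because no single correction fits all resistances. Annotate indoor-only failures as possibly environment-sensitive.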